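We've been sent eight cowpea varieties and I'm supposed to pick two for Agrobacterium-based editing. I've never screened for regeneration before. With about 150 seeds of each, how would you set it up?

I'd screen all eight for both regeneration and Agrobacterium uptake, using embryonic axes.

1. Surface sterilise 70 seeds per variety and soak overnight. Excise the axes and remove the shoot tips.
2. Culture 45 on MS with B5 vitamins and 1 mg/L BAP at 25°C under 16-hour days. Split them across three dates, with every variety represented each time.
3. Inoculate another 20 with a RUBY or intron-GUS reporter and 200 µM acetosyringone. After five days, score expression at the cotyledonary node.
4. Subculture fortnightly, count explants with multiple shoots at four weeks, then check rooting. Ignore lone, early shoots, which usually come from existing buds.

Retest the best three and pick two, trying cotyledonary node explants if axes disappoint. Sow five seeds of each now, because editing will take hundreds more.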